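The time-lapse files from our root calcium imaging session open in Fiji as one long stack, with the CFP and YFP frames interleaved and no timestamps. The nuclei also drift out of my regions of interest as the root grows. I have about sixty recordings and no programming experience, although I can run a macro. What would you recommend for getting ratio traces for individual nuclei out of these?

I'd use a macro to separate the channels, then TrackMate, which comes with Fiji, to follow the nuclei. Work through one recording by hand first, with Plugins > Macros > Record running.

Use Image > Hyperstacks > Stack to Hyperstack, with two channels, one slice and half the total image count as frames, assuming a single focal plane. Check which channel is CFP. Enter the frame interval under Image > Properties, taking it from your acquisition settings or notes. Opening the originals through Bio-Formats may also recover the timestamps. Subtract the background from both channels, then apply your recorded steps to the folder using Process > Batch > Macro.

In TrackMate, choose the LoG detector on YFP, with the diameter set to that of a typical nucleus. Use the Simple LAP tracker, starting with a linking distance of about one diameter and gaps of up to two frames. Export the spots table, which includes both channels' mean intensities. In a spreadsheet, sort by track and frame, divide YFP by CFP, and normalise to each nucleus's baseline.

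If tracks break because the whole root shifts, run Correct 3D Drift first, although it cannot correct for elongation. Play back each recording's tracks and discard nuclei that swap identity or leave focus. A real calcium rise normally raises YFP while CFP falls.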